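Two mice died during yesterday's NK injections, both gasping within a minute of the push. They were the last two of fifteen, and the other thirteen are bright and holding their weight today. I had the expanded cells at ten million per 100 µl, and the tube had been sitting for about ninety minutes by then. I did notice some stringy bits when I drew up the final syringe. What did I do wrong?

You almost certainly injected clumps that lodged in the lungs. Over ninety minutes at that density, cells settle and some die, releasing stringy DNA that binds them together. An air bubble can look similar, but the strings point to clumping.

Next time, dilute to ten million per 200 µl in calcium- and magnesium-free PBS with 0.5% albumin. Keep the cells on ice and prepare small batches to use within about thirty minutes. Pass them through a 40 µm strainer, recount, mix gently before each draw and inject over 20 to 30 seconds.

Never inject a stringy suspension. If it recurs, check viability, treat with DNase I, wash and filter again.

The other thirteen should be fine, but watch their breathing and report both deaths to your vet.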